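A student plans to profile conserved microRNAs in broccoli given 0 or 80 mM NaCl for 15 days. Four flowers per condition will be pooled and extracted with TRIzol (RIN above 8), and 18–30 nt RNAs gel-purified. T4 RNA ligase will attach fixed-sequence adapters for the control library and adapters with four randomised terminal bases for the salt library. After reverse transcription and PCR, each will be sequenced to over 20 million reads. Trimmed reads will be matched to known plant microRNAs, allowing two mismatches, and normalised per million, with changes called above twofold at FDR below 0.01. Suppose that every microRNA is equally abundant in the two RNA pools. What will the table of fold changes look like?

The two libraries use different adapters, so adapter chemistry is completely confounded with salt treatment. T4 RNA ligase joins some microRNAs far more readily than others, depending on their sequence and how they fold with the adapter. A fixed adapter strongly favours certain molecules, whereas randomised ends give poorly ligated ones a better chance of finding a suitable partner. The resulting differences can exceed tenfold, well beyond the twofold cutoff.

Could sampling noise or PCR matter as much? At 20 million reads, counting noise is small except for rare microRNAs, and both libraries share much of their amplification bias. The ligation bias differs between them and is specific to each sequence, so neither deeper sequencing nor per-million normalisation removes it.

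The table will therefore show many false changes in both directions, often with tiny FDR values from a count-based test. MicroRNAs that ligate poorly to fixed adapters will look salt-induced, while those favoured by them will look repressed. The student should use the same adapters throughout, preferably randomised, with several independent pools per condition.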